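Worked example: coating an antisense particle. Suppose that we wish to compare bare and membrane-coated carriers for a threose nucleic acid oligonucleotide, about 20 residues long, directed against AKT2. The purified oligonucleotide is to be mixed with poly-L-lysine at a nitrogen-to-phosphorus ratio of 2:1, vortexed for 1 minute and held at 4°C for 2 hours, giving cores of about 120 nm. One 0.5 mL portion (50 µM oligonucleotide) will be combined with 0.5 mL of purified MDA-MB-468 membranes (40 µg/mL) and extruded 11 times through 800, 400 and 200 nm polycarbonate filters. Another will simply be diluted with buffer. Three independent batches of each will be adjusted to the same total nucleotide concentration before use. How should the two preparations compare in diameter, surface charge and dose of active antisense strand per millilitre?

Suppose that the preparations were matched for total nucleotide, yet the coated one contained less antisense strand. The unseen step would be nucleic acid arriving with the membranes, since an absorbance measurement cannot distinguish cellular RNA from the oligonucleotide. Each portion contains 25 nmol of oligonucleotide, roughly 150 µg, against only 20 µg of membrane material. Even if associated RNA amounted to a tenth of that membrane mass, it would add about 2 µg, or just over 1%. A 20% dosing error would require more RNA than the entire stated membrane input, which is implausible for purified membranes.

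Extrusion could also leave cores on the filters. However, concentration is adjusted afterwards, so this costs yield and leaves the dose intact, provided that it is measured after extrusion with the particles dissociated to avoid scattering. Even losing half the oligonucleotide would raise the contaminating share to only about 3%. Shear at these pore sizes should not break a 20-residue strand, and the threose backbone resists membrane-associated nucleases.

A closer question is whether there is enough membrane. Roughly 300 µg of 120 nm cores presents on the order of 100 cm² of surface, while 20 µg of membrane protein with its lipid supplies perhaps half that. Coverage may therefore be partial, and excess polylysine could bind some membrane. This limits how negative the particles become, and would show up in the zeta potential and size distribution. A near-neutral, aggregating batch would call for more membrane.

The coated particles should be modestly larger, roughly 130–150 nm against 120 nm, and their surface charge should shift from positive towards the negative value of the membranes, with the extent depending on coverage. After adjustment, both preparations should contain the same amount of intact antisense strand per millilitre to within a few per cent, which is about 25 µM if nothing is lost. Any difference in AKT2 knockdown can then reasonably be attributed to delivery.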